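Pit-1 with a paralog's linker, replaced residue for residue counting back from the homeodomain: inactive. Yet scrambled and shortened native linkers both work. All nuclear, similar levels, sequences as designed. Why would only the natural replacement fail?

I'd suspect the junction first, since Pit-1 tolerates changes in linker sequence and length.

- You may have altered the basic cluster that starts the homeodomain. If the parents' clusters differ in length, counting back can add or remove a charge beside the DNA, and one extra arginine may abolish activity. Align both whole Arg/Lys runs at their ends, with a gap inside the shorter. Join the donor linker, stopping before its cluster, to Pit-1's complete cluster, even if length changes. Test both versions alongside wild type.
- The other end may be out of register, truncating a structured segment or overwriting the end of the POU-specific domain. Realign using both domains, then transfer the complete linker.
- The linker may carry a motif or charge that disrupts DNA binding or cofactor contacts. Scramble it: recovery implicates a motif or structure, while continued failure suggests composition. Half swaps can then locate it.

Check both junctions first. Then run a gel shift on your reporter's site to separate failed binding or dimerization from failed activation.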